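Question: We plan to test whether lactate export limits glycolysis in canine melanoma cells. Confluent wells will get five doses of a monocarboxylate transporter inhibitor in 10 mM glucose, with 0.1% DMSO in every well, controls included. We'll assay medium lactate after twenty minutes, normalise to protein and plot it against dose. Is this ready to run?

Best answer: Solvent effects are the usual objection, but your DMSO is matched. My concern is that you read a flow just after narrowing its outlet. Material collects behind a restriction and pushes harder through it, so outflow can dip and recover while production never changes.

Here lactate collects in the cytoplasm, and you could mistake the filling period for slower glycolysis. Pancreatic cancer lines can largely recover this way, though results in other lines are mixed, so yours need checking. Even a lasting drop would be ambiguous, because slight intracellular acidification slows glycolysis directly.

Sample for about 16 hours in strongly buffered medium and compare slopes after any lag. At each dose, track intracellular pH with calibrated cSNARF1 and measure permeability: load with 30 mM lactate for five minutes, withdraw it with drug still present, multiply the initial rate of pH rise by intrinsic buffering capacity, and divide by internal [H⁺] × [lactate]. Claim export limitation only if sustained output falls in proportion to permeability at constant intracellular pH.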